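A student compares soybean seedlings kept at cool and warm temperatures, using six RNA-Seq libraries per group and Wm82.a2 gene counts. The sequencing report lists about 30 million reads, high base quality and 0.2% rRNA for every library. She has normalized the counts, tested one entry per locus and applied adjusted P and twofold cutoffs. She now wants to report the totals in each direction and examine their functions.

Question 1. When can this annotation give a misleading excess of genes in one direction?

Answer. It includes dozens of ribosomal DNA segments among its genes. When groups differ in residual rRNA, those models can clear the usual filters together and, on limited evidence, form a quarter to a third of one list. They then need to be identified by sequence and counted apart.

Question 2. Does that apply to these seedlings?

Answer. No. The rRNA fraction, f, is low and equal throughout. The expected fold change for such models is the ratio of f/(1−f) between groups. With f at 0.002 in both, that ratio is 1, so carryover gives them no push toward the twofold cutoff.

Question 3. What should she do next?

Answer. She should proceed as intended. She can count the genes that are higher and lower in the cool group, then test each set for functional enrichment, using all tested genes as the background and correcting for multiple testing. Any imbalance can be read in the ordinary way, as part of the temperature response.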